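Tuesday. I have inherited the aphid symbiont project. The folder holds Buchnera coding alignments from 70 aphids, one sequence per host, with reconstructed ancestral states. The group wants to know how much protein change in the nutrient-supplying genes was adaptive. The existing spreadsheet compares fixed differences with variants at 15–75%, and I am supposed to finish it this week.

These sequences arise by clonal descent from mother to offspring, so a successful mutation takes its whole chromosome along, mild defects included. Such passengers show up among nearly fixed variants, which the spreadsheet discards. I could end up calling decay adaptation.

The estimate is a = kA − kS × R, with k for divergence, A for non-synonymous, S for synonymous, and R = PA/(PS + 1) from polymorphism counts. Understating R by 0.05 adds 0.05 × kS false adaptations.

I need three derived-frequency classes, split at 15% and 75%. For each, I'll get R and W, the mean of i × (variants in i sequences), counting zeros. Then I'll bootstrap whole sequences for these:

- D1 = R(low) − R(medium)
- D2 = WA(medium) − WA(high)
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all)

Clearly positive D1 plus a positive spreadsheet estimate means I restore all unfixed variants above 75%. With D1 around zero, negative D2 and positive D3, beneficial lineages are competing and the window stays. Strongly negative D2 without positive D3 means background selection, and either answer could be far too small.

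I'll show both windows. Transmission bottlenecks worry me, because the supporting simulations assumed constant size and bottlenecks might mimic competition.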